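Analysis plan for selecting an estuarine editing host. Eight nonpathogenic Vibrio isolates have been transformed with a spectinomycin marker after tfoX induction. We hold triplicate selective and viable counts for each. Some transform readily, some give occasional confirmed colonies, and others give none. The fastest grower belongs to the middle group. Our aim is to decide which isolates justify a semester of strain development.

We will treat the ranking as provisional, because TfoX cannot fully activate competence where the second regulator, QstR, is scarce. Ahead of any nuclease knockout, every isolate will be assayed with empty vector, tfoX and co-expressed tfoX-qstR, using 300 ng of donor with strain-matched 3 kb arms.

The endpoint is the change in log10(resistant colonies/viable cells) on adding qstR. Zeros will be reported as below 1/(viable cells screened).

Occasional transformers are likeliest to benefit, possibly a hundredfold. We expect little from efficient or negative isolates. Because precedent is slim, only replicated gains will alter our choice.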